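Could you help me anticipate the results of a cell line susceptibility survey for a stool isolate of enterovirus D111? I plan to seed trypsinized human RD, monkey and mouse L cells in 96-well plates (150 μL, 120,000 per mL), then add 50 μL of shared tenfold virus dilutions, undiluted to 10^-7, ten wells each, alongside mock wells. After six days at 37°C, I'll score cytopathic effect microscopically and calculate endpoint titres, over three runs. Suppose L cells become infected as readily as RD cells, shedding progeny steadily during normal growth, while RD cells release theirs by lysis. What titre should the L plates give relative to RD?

The L plates should give a far lower titre than RD, probably none measurable, even though the two lines are equally susceptible.

Your endpoint counts wells with visible damage. In RD cells, infection spreads and lyses the monolayer, so damage tracks infection out to the limiting dilution. L wells would be infected out to about the same dilution, but cells that shed virus while growing normally will look like the mocks on day six. If even the undiluted wells stay intact, you would report less than roughly 20 TCID50/mL. All three runs would agree, and you could wrongly classify L cells as resistant.

To measure susceptibility, add a readout that does not depend on cell death. You could fix the plates and stain for viral antigen or double-stranded RNA, then calculate the endpoint from positive wells. Alternatively, wash off the inoculum in parallel wells and look for rising supernatant viral RNA by RT-qPCR. Scored by infection, the L and RD titres should be similar.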